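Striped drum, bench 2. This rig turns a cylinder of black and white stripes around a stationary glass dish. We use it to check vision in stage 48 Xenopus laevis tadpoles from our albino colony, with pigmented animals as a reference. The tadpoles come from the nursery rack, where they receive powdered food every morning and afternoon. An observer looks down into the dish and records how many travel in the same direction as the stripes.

A count taken straight from the rack can make sighted tadpoles look blind. Full animals often stay still, and the observed following fraction equals the fraction scorable multiplied by the fraction of those that follow. If half sit out, the score halves.

1. Move both groups into clean, food-free medium 24 hours before testing. Tadpoles filter suspended particles, so old tank water keeps feeding them.
2. Label the tanks so that everyone skips their feeds, including the one on the test morning.
3. Run the drum for 15 minutes without food, and record clockwise, counterclockwise or other. Reverse it, repeat, and average the following fractions to balance any turning preference.
4. If scores are low, count motionless animals and look for leftover food, since stillness says little about sight.
5. Feed immediately afterward. Animals going on to shock avoidance training need food before and during it, because hunger impairs learning.

The 24 hours reflects practical experience, and the best duration is unknown. Confirm with a small batch that most animals swim and remain healthy.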